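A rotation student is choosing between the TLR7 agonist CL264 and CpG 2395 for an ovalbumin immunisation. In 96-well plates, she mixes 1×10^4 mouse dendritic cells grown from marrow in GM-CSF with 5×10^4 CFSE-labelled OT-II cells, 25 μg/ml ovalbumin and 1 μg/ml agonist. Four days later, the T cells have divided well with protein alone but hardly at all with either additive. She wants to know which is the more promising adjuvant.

**1. Why can she not judge the compounds from this plate?**

These dendritic cells already prime efficiently, and TLR7 or TLR9 stimulation makes them release nitric oxide and prostaglandin E2 (PGE2). The mediators arrest T cells and can kill them, concealing any extra stimulation. She should expect little recovery from inhibiting NO synthase, modest recovery from inhibiting cyclooxygenase, and much more from inhibiting both. Adding IL-2 will not solve the problem.

**2. How should she repeat the experiment?**

She should prepare vehicle and each agonist with and without ovalbumin, since TLR7 stimulation can cause death even without antigen. Most importantly, each condition needs four versions from the outset: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the two inhibitors together. A further series with 0.1 μM cognate peptide and no inhibitors gives a stronger stimulus that may expose differences in suppression.

On day three or four, she should measure nitrite by Griess assay, and PGE2 and IFN-γ by ELISA. On day four, she should record CFSE dilution, live numbers and the dead CD4 fraction. Incomplete rescue calls for titrating the inhibitors against the remaining nitrite and PGE2. Each score is the agonist response divided by the antigen-only response under the same inhibitors, which also raise the baseline.

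**3. Should she pick whichever scores highest with both inhibitors?**

That score alone is insufficient, because it leaves out suppression that may matter in animals. She should also report uninhibited proliferation, death and mediator levels. The less suppressive compound, with lower nitrite and PGE2, may expand T cells better in mice, although the evidence is limited and correlative.

Duration and precursor number alter inhibitor effects, so she should also culture 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium. After adding congenically distinct reference cells at harvest, she calculates yield as (target events ÷ reference events) × reference cells added. The deciding test is expansion around day eleven in mice immunised without inhibitors.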